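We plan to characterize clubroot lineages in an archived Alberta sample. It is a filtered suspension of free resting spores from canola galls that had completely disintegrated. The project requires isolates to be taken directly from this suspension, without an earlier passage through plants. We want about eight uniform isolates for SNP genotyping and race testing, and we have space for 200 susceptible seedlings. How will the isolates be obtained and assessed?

We will use conventional single-spore isolation. Where fresh, chamber-grown canola galls are available, insisting on one spore can waste effort, since the contents of an intact, washed host cell usually establish and give a nearly pure isolate. This sample contains only free spores, however, and the project excludes the passage that would produce fresh galls. There are no cells to pick.

We will first reserve an aliquot for DNA and identify markers at which it shows both alleles. We will then dilute the suspension, confirm under the microscope that each droplet holds exactly one spore, and apply one droplet to each separately potted seedling. Most inoculations may fail, so all 200 places will be used. Galls will be harvested after about five weeks, and establishment will be reported as galled plants divided by inoculated plants.

Even isolates raised this way can be mixed, so each will be screened with the chosen markers. We will race-test those that pass and repeat single-spore inoculations from the archive if fewer than eight qualify.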